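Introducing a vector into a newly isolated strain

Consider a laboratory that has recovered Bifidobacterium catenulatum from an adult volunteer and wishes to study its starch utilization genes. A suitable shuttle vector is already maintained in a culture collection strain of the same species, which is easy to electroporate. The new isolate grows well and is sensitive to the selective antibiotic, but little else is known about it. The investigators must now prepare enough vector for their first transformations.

Most people would extract the vector from the collection strain, expecting its methylation to offer some protection. However, restriction–modification systems vary within species, and mismatched methylation can yield fewer transformants than no methylation. Instead, verify the construct, transfer it into dam⁻ dcm⁻ E. coli, and purify it there. Reserve bifidobacterial donors for cases where they derive from the recipient or have a verified matching pattern. Because the penalty's frequency is unknown, anyone considering a relative should first test its plasmid against an equal amount of unmethylated plasmid in the intended recipient.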